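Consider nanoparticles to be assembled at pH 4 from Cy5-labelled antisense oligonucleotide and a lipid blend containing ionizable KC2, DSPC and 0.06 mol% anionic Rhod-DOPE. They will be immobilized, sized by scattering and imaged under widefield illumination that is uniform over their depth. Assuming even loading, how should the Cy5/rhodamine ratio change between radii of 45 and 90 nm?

Uneven excitation of large particles is the usual concern, but this illumination reaches every part equally. Less obvious is the assumption that a chemically altered molecule takes up its intended position. Alteration changes what a molecule can touch. Proteins coupled randomly to liposomes, for instance, can seem unable to bind their receptor, probably because too little attaches or the binding face is hidden.

Here the intended position is the shell. Volume divided by area would make the ratio double. But KC2 is cationic during assembly and could pull the dye inward, flattening the ratio and making large particles seem underloaded.

In MC3 formulations, premixed Rhod-DOPE grows with volume, probably because it is trapped electrostatically like the cargo. Suspect a nearly unchanged ratio with KC2 too. To settle it, fit log rhodamine intensity against log radius, where 3 indicates volume and 2 indicates area. Prepare a second batch with labelled PEG-lipid, which should report area and recover the doubling.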